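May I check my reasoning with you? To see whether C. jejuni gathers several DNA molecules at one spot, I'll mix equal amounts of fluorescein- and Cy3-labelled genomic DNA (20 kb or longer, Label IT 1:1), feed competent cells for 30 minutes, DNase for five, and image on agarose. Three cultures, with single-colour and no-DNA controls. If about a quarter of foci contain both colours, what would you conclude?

Let's start with what one molecule can do. Each was labelled covalently with one dye before mixing, so a focus with both colours needs at least two molecules. DNase removes exposed DNA, and our single-colour and no-DNA controls cover bleed-through and autofluorescence.

Now we count what we miss. If every focus held exactly two randomly chosen molecules, half would be mixed, a quarter green only and a quarter red only. Seeing a quarter mixed therefore fits about half the foci holding two molecules and the rest holding one. A Poisson model gives a similar rough answer, with about 40% of visible foci holding two or more.

Suppose the dyes affect uptake differently, or fluorescein is harder to detect. Even a 70:30 bias only lowers the mixed fraction among pairs from 50% to 42%. More importantly, bias can hide mixed foci but cannot create them. We can check its size from the green and red totals, and it doesn't threaten the basic conclusion.

Could two separate spots overlap by chance? We resolve roughly 250 nm in a cell about 2 µm long. Two randomly placed spots would merge perhaps a quarter of the time, and only half of those pairs would differ in colour. To get a quarter of all foci mixed that way, we would need cells routinely crowded with several spots, which would be obvious in the images. With only one or two foci per cell, that is an unlikely explanation for the whole result, although neighbouring uptake sites at a pole would remain unresolved.

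So we would conclude that C. jejuni does gather more than one DNA molecule at a single optically resolved spot. A quarter of foci is the minimum, and roughly 40 to 50% is a reasonable model-dependent estimate. This doesn't tell us whether the molecules entered together or through the same uptake complex.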